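In rat spleen, most B cells of the marginal zone stain for the T-cell marker CD4. Antibody panels designed for mice assume that B cells lack CD4, so borrowing one inflates the rat T-cell count.

Similarly, the protein Jun-D is often regarded as purely nuclear, although some human cells also keep it in mitochondria. Its band in a mitochondrial sample gets blamed on careless preparation. Both errors come from treating an incomplete list of a marker's locations as complete.

**Exercise**

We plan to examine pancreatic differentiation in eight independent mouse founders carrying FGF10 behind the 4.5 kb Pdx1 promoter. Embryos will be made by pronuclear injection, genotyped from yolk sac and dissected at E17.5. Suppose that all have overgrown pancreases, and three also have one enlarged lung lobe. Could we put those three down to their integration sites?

**Solution**

That explanation assumes that anything outside the accepted territory is an accident. When the territory was incompletely charted, reproducible biology gets discarded. Pdx1 corresponds to CD4, lung to the overlooked B cells, and blaming integration to blaming the mitochondrial preparation. We would understate what the construct does.

Independent founders have different insertion sites, so recurrence in one organ implicates the construct. Unlike a stain, this construct can also change the population it marks. Lung has faint, transient PDX1 around E12.5, and FGF10 probably keeps those progenitors from disappearing. Expect lung malformation in roughly half of founders, sometimes confined to one lobe.

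Process lung as an expression site in all eight, including those that look normal. Record and sample each lobe separately, test for local transcripts by transgene-specific RT-PCR and in situ hybridization, and use nontransgenic littermates as negatives.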